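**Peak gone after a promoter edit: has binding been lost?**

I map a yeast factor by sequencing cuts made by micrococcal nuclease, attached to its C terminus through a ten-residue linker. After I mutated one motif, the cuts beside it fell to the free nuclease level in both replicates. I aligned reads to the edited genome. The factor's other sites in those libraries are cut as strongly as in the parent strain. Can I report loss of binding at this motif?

**Best answer:** Blaming the short linker would make you discard a good result. A short tether can silence a fusion, probably when the tagged terminus sits too far from DNA, and missing cuts then say nothing about binding. But your other sites are cut strongly in the very same libraries, so this nuclease reaches DNA. The loss is local and follows the motif edit. Report it as loss of detectable binding at that motif, show the normalised, control-subtracted tracks with some unaffected sites, and keep your current construct.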